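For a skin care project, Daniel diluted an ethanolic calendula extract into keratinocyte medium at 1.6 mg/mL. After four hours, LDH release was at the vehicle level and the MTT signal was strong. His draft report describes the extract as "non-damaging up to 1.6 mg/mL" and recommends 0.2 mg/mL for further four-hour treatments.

The words "up to" are unsupported. Membrane-damaging components may drop out of concentrated mixtures, so 0.2 mg/mL could be harsher than 1.6, and short-term MTT cannot exclude injury. Only testing will tell for calendula.

Daniel should halve the dose repeatedly from 1.6 to 0.025 mg/mL at fixed ethanol content and calculate LDH release as 100 × (treated − vehicle) / (full lysis − vehicle). He can recommend tested doses beneath the lowest that exceeds 10%. He should also briefly spin cell-free mixtures, where a rising share of absorbance lost would indicate precipitation.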